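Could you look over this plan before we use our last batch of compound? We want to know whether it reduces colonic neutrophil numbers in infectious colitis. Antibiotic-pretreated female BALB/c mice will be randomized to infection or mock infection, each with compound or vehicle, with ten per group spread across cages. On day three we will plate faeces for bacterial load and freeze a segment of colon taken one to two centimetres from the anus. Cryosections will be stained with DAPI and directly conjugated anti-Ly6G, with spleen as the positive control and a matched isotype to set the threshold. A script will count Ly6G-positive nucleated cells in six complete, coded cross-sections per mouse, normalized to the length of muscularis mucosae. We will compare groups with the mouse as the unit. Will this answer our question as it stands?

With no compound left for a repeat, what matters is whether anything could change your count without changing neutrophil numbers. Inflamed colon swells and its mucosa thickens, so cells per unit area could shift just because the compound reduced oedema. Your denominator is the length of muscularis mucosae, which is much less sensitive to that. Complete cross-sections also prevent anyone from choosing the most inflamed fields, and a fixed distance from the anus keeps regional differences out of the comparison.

The region you have chosen has a drawback, though, which rests on limited experimental evidence and cannot be worked out from the plan. Absorptive cells of the distal mouse colon express Ly6G themselves, even without inflammation. They are nucleated, so your script would count them, and an isotype threshold cannot remove real expression. The size of the error is unmeasured, but they could outnumber the neutrophils. Subtracting the mock counts is unreliable because colitis can expand or destroy that epithelium. A compound that protected it might even appear to increase infiltration.

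The plan therefore will not reliably answer your question as it stands. Keep the animal design, but add EpCAM and neutrophil elastase to the stain, and count elastase-positive, EpCAM-negative cells per length of muscularis mucosae. Score cells within the epithelium and crypt abscesses by eye, since the signals overlap there.

Try the panel on spare healthy and inflamed distal colon first. Rows of Ly6G-positive epithelial cells will show whether your clone detects this population, while the new neutrophil count should be near zero in healthy tissue and clearly raised in inflamed tissue. Once it is, use the batch.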